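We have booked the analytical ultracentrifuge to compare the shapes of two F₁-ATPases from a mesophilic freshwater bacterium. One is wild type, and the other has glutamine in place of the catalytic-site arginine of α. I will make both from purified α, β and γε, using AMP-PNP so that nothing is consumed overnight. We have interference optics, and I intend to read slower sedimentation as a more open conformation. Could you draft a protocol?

Establish the subunit count of each sample before interpreting its shape. AMP-PNP can leave assembly at α₂β₂γε even when ADP and ATPγS give whole rings, and your substitution can do the same. The third αβ pair appears to be unusually demanding about the nucleotide site. A slow boundary might therefore be a lighter particle, and two matching boundaries might both be incomplete.

1. For each protein, prepare reactions with ATP, ADP, ATPγS, AMP-PNP and no nucleotide. This comparison matters most, because success with one ligand or variant does not vouch for another. Combine α, β and γε at 3:3:1 with 2 mM each of nucleotide and MgCl₂, and leave them for one hour at 4 °C.

2. Work out M(γε) + n[M(α) + M(β)] for one, two and three pairs, counting tags. The last two will be around 270 and 380 kDa.

3. Keep magnesium and the relevant nucleotide in the sample and reference buffers, since diluting them can break up the complexes. Use interference detection, as the nucleotide absorbs strongly in the ultraviolet.

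4. Fit each sedimentation distribution and estimate the mass of its largest complex. Treat a missing ring as meaningful only if wild type with ATP shows one under the same conditions.

5. Confirm by size-exclusion chromatography, ideally with light scattering to separate mass from shape. Binding of added δ is further evidence of a complete ring.

6. Assay rebuilt wild type against enzyme assembled in cells. Even with correct stoichiometry, it may be a hundredfold less active or worse.

7. Compare shapes only between complexes of equal composition, trying ADP or ATPγS first. If the mutant never exceeds two pairs, report that, leaving open whether its ring fails to close or is merely fragile.

This behaviour rests on limited evidence and is not seen consistently across laboratories, so let your own panel settle it.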